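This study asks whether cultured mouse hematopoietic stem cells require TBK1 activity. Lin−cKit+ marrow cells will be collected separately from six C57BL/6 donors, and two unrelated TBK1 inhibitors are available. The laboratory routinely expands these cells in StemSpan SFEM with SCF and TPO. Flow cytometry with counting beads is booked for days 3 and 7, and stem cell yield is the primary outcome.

The primary analysis will compare the drug effect between two media. TBK1 contributes to interferon production, and albumin-containing SFEM promotes differentiation and inflammatory cytokine release. A requirement could therefore stay hidden there even at high doses.

Each donor's cells will receive vehicle or inhibitor in both SFEM and albumin-free F-12 containing 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Both compounds will be titrated in PVA to their lowest effective doses. APEX1 nuclease inhibition will serve as a control expected to impair both cultures.

We will analyze absolute Lin−Sca-1+cKit+CD150+CD48− counts, because frequency can rise as numbers fall. For each donor and medium, R equals the inhibitor count divided by the vehicle count. We will test log(R in PVA) − log(R in SFEM) against zero on day 7. A negative value means stronger inhibition in PVA.

Lineage staining and supernatant CCL5, IL-1β and IFN-β will verify that the environments differ. Cytokine compensation is unproven and albumin may bind the drugs, so we will measure target engagement in each medium. Conclusions will be medium-specific, and functional claims will await transplantation.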